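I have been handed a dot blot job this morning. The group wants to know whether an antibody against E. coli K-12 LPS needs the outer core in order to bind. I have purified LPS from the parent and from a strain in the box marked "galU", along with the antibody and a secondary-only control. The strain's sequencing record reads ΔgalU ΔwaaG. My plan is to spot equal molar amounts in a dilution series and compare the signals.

If this were ΔgalU alone, I would want a transferase deletion beside it, because cutting the UDP-glucose supply can leave some outer core for an antibody to find. But waaG is gone too. Whatever donor remains, the enzyme that attaches the first glucose is missing, so the outer core cannot be built. I am also reading binding directly, with no reliance on growth scores. I will run the blot as planned, subtract the secondary-only background, and take loss of signal in the mutant as evidence that binding needs the outer core.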